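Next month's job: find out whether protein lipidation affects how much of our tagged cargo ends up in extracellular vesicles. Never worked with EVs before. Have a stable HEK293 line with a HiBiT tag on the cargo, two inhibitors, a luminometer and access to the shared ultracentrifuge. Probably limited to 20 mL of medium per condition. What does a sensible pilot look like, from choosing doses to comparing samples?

Start with a 96-well, threefold dilution series around each inhibitor's published cellular dose. Choose the highest dose keeping viability above 90%, since dying cells release cargo, and confirm that it blocks lipidation.

Compare both inhibitors with matched DMSO, using one 15 cm dish each and 20 mL of EV-depleted medium for 24 hours. Spin at 300 g for 5 minutes, 2,000 g for 10, 10,000 g for 30 and 100,000 g for 90. Mark where the invisible pellet should be, wash, and resuspend in 100 µL PBS.

Measure HiBiT in cells, medium and pellets. Judge EV cargo by the pellets, since cargo without its lipid anchor might still leave cells in soluble form, raising the medium signal even as EV cargo falls. Protease-resistant signal that becomes sensitive with detergent indicates enclosed cargo. Normalise to cellular HiBiT, then to particle counts or CD81 to separate loading from release.

Run three independent repeats, adding a lipidation-site mutant if possible.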